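## An unpaired 5′ tail weakens a dCas9 roadblock

A 5′ guide extension that cannot pair with the DNA lets more RNA polymerase read through nuclease-dead Cas9 (dCas9) from the PAM-distal side, the end of the target farthest from the protospacer adjacent motif (PAM). Treating such a tail as neutral padding therefore misleads: guides with the same targeting sequence can block differently.

One untested explanation is that the dangling tail helps separate the guide from DNA as polymerase invades. Another is that it partly collapses the guide–DNA hybrid before polymerase arrives. The advice below holds either way.

## Remove the padding or add an inverted repeat

Leave off unpaired 5′ bases when a PAM-distal block must hold or guides must behave alike. An unmodified guide blocks better, although it still allows roughly 40% read-through, or 70% with GreB, a bacterial factor that restarts stalled polymerase.

For a stronger block, extend the unmodified guide's 5′ end with a 6- or 7-nucleotide inverted repeat, the reverse complement of its first bases. This cuts read-through to around 10% without GreB. The repeat likely pairs with the displaced DNA strand, bridging the bubble that dCas9 opens.

## Check any tail you need to keep

Compare full-length transcript yields with and without the tail in replicate, single-round PAM-distal assays. Match dCas9 occupancy, transcription time and GreB, and include no-dCas9 and PAM-proximal controls.

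If PAM-proximal blocking fails, check dCas9 binding first. If the tail raises only PAM-distal yield, switch orientation or give up the tail. This detects the problem without identifying its cause. Keep the tail under those conditions if yields match within your tolerance and both fall clearly below the no-dCas9 level. If neither guide blocks, the comparison is uninformative.

## Where the tail matters

The weakening is established for one 6-nucleotide tail at one Sp-dCas9 target, with purified E. coli polymerase and no GreB. The repeat's benefit is established in the same system. Do not assume that shorter tails are harmless, or that either effect carries over to other targets, cells or Cas proteins.

You can ignore extra bases confirmed to be trimmed before the guide loads. The 6-nucleotide tail also makes no detectable difference when polymerase meets the PAM-proximal side, where an ordinary guide blocks almost completely.

Choose that orientation when you can. Otherwise, omit unpaired padding, and add an inverted repeat if you need a stronger block.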